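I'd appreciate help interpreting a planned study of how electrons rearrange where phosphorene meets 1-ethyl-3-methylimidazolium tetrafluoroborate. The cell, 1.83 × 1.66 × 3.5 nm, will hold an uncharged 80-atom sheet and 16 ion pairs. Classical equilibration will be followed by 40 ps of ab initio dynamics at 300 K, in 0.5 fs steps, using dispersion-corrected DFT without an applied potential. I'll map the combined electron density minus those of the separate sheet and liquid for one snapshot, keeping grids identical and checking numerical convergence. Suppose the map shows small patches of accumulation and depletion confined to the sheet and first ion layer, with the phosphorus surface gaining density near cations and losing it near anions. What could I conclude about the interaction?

Subtracting the separate sheet and liquid, each frozen at its geometry in the snapshot, isolates the electronic response to contact. A cation should draw the sheet's polarisable electrons towards it and an anion should repel them, so the supposed pattern has the expected sign.

One concern is that the liquid does more than polarise the surface. Tetrafluoroborate can hydrolyse and phosphorene oxidises readily, but this cell contains neither water nor oxygen. Approximate DFT can also transfer charge spuriously when fragment energy levels overlap. Here the anion's occupied levels lie deep and the cation is hard to reduce, making substantial transfer unlikely. Either reaction or major transfer should produce stronger features than small patches that follow the ions.

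The amount of liquid matters more. At roughly 0.26 nm³ per pair, 16 pairs occupy about 4.1 nm³, giving a film roughly 1.4 nm thick over the 3.0 nm² sheet. Even allowing for the sheet, this leaves much of the 3.5 nm cell empty. There would be two or three ion layers on one face, or little more than one on each if divided. Confinement to the first layer therefore says little about decay into bulk liquid, especially in the divided case, although the pattern at contact should survive.

A single snapshot also captures only one arrangement of slowly moving ions. Other frames would shift the patches and alter their size, but are unlikely to reverse their electrostatically determined sign.

The map would support local, mutual polarisation at the interface, consistent with noncovalent adsorption and no sign of substantial charge transfer in that configuration. It would not establish binding strength, the share due to dispersion, net doping or behaviour under voltage. Quantifying transfer would require integrated charges over several frames, while claiming that the response stops at the first layer in bulk liquid would require a thicker, filled cell.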